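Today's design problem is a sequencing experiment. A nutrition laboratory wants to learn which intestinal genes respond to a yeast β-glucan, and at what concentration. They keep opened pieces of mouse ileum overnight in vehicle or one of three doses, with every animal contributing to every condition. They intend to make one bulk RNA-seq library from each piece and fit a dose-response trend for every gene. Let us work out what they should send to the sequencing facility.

A library reports only on cells that reach the lysis tube, and after a night in culture many ileal villi are lying loose in the medium. Their epithelium and immune cells have gone with them. Those cells can account for the whole measurable response, so the piece you pick up may give an excellent library with no dose trend. Deeper sequencing cannot recover cells that went into the waste bottle.

The laboratory therefore needs two libraries per well. Begin at dissection by cutting 1-cm pieces and recording which carry a Peyer's patch. Compare each dose with a vehicle piece of the same kind from the same animal. Villi from patch-bearing pieces can react more strongly, so an uneven allocation could imitate a dose effect. If patches are scarce, use fewer doses.

At harvest, chill the plate. Lift out the tissue and rinse it gently in cold PBS. Draw off all the medium through a wide-bore tip, rinse the well, and add both rinses to that medium. Centrifuge at roughly 500 × g for five minutes at 4 °C. Set the supernatant aside for protein measurements and lyse the pellet straight away. If you must wash it, spin again to recover it. Homogenize the remaining wall separately.

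Now fit the dose trends within each fraction and segment type, with the animal as the unit of replication. Why not combine the lysates and save money? If villi contribute a share w of a gene's baseline transcripts and they alone respond F-fold, the mixture changes by about 1 + w(F − 1). With a hypothetical share of one tenth, a sixfold induction shrinks to 1.5-fold.

The evidence behind this approach is limited, and another stimulus may act mainly in the patches, so run a pilot. Look for villi in the pellet, spin longer if fragments stay suspended, and compare pellet RNA yield and integrity across doses, since treatment might affect shedding or survival. If nothing responds anywhere, test earlier harvests and confirm that the glucan is active.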